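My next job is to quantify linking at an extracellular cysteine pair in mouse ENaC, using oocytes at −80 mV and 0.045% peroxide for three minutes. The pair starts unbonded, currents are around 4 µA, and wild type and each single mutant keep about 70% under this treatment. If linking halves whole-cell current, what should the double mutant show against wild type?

I'm about to assign a difference between two responses to a single chemical event. That overcounts whenever the reagent has another way of lowering the signal that the reference doesn't share. With peroxide, the candidate is inhibition through one unpaired engineered cysteine, which can be substantial, resists DTT and gets mistaken for crosslinking.

For that to distort my number, at least one of these cysteines would have to make the channel more peroxide-sensitive on its own. Neither does, since both single mutants match wild type at this very dose and duration. Assuming independent effects, the fraction remaining without a link is 0.70 × 0.70 / 0.70, which is just the wild-type value.

I therefore expect the double mutant to keep about 35% of its starting current. I'll use peroxide and normalize to wild type as usual, which should give 1 − 0.35/0.70, or 50% inhibition.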